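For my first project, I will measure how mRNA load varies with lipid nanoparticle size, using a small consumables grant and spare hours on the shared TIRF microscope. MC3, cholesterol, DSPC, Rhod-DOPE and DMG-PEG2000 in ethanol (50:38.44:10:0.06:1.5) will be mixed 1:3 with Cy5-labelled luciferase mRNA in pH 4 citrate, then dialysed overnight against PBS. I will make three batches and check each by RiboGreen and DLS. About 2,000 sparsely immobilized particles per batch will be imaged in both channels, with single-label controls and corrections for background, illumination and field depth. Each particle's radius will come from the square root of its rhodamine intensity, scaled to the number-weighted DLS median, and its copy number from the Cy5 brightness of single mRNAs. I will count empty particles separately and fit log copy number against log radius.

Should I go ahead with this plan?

The step I would question is taking the square root of rhodamine intensity, which assumes that dye number follows surface area. Rhod-DOPE may well sit at the surface, but each particle has only the dye it acquired during assembly and fusion. If that is a fixed share of its lipid, and little exchanges afterwards, brightness follows volume wherever the dye sits. A load truly proportional to radius cubed would then give a slope of two, inviting a mistaken story about surface-bound mRNA. I cannot tell which scaling your particles follow, and neither can the DLS median, which sets the scale but leaves the exponent untested.

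The amount of dye seems a fair compromise. At 0.06 mol%, a 50 nm particle should carry a few dozen rhodamines, so the smallest particles will be noisy, but much more would risk quenching and greater energy transfer to Cy5. Your single-label controls cover bleed-through, sparse immobilization limits overlaps, and counting empties separately is sensible when small particles may receive only one mRNA or none. Cy5 could be dimmer when packed, although uniform dimming would shift the intercept and spare the slope. Imaging more particles would only tighten the fit around whichever exponent you assumed.

Go ahead, but test the size conversion on the first batch before making the other two. Film a few hundred freely diffusing particles in a thin, passivated chamber on the same microscope, using widefield illumination and short exposures. Estimate each radius from its diffusion, then plot log in-focus rhodamine brightness against log radius, keeping only long tracks. A slope near two supports your square root, while one near three calls for a cube root. Use the measured exponent, with its uncertainty, in the final fit.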